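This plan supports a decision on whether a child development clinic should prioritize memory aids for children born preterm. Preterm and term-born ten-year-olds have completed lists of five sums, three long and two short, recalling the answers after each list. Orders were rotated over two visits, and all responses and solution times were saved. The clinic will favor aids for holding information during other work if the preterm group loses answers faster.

The recommendation requires a forgetting estimate that is separate from the cost of producing an answer. Multi-step sums leave children with less memorable answers, even at balanced positions and with no extra holding time. Because our mix is fixed, those answers cluster at shorter delays. Forgetting is then understated by roughly that cost times the difference between delays in the share of long-sum answers. A group that struggles more with multi-step sums could thus appear to forget more slowly.

We will credit recall of whatever answer the child produced, and tabulate delay contrasts only within matching position and own length. For each group, we will fit logit(probability correct) = child intercept + categorical position + visit + b × own sum long + d × subsequent solution seconds. We will check consistency across positions and visits, and see whether omitting b flattens d.

The decision will rest on the group difference in adjusted d and its confidence interval, with b reported alongside. It will remain provisional, because these lists cannot also isolate preceding sums, and d includes interference as well as time.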